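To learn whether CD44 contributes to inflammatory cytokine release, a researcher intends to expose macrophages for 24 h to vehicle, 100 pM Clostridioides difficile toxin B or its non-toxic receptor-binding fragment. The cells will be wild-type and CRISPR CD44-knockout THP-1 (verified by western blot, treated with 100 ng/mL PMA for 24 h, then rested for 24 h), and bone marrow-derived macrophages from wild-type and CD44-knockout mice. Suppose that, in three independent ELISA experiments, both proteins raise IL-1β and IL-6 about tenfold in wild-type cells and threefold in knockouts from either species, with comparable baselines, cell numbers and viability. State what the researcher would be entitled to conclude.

The researcher could conclude that CD44 contributes substantially to the IL-1β and IL-6 release triggered by these toxin B preparations in both human and mouse macrophages, although part of the response occurs without it.

With comparable baselines, a fall from tenfold to threefold means that knockouts release about 70% less cytokine, or lose nearly 80% of the increase above baseline. Similar cell numbers and viability rule out the simple explanation that fewer living cells were available to secrete it. The remaining threefold response shows that a CD44-independent route also exists.

The agreement between the two systems makes the attribution to CD44 strong. A CRISPR off-target change, a clonal peculiarity or an altered response to PMA could affect THP-1 cells, but none would explain the same defect in primary macrophages from knockout mice. The western blot confirms loss of the protein in the human line, and three independent experiments support reproducibility.

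Because the non-toxic fragment gives the same pattern as the whole toxin, the response does not require the toxin's glucosyltransferase activity. One might wonder whether endotoxin in both preparations accounts for that similarity. However, 100 pM toxin B is only about 27 ng/mL, so a reasonably purified protein containing 1 endotoxin unit per microgram would deliver roughly 3 pg/mL of lipopolysaccharide, an unlikely source of such a strong response. Much heavier contamination would be needed, and even that would leave the contribution of CD44 intact.

The result fits CD44 acting as a receptor or co-receptor for the toxin's binding region, though cytokine measurements do not themselves demonstrate binding. On the question actually posed, the answer is yes: CD44 is needed for the full inflammatory cytokine response.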